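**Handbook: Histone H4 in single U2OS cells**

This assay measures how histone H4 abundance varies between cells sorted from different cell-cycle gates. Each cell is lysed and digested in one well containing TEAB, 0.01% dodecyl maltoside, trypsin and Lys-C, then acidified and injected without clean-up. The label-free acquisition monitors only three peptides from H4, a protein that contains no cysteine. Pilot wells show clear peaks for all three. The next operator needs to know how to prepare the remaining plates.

1. **Keep the usual mix.** Omitting reduction loses peptides when their cysteines stay in disulfides or oxidize. H4 has no cysteine, so there is nothing to recover.
2. **Digest, acidify and inject as before.** Consistent handling keeps plates comparable.
3. **Quantify the three peptides normally.** None needs thiol protection.
4. **Reconsider if the assay expands to whole proteomes.** There, dithiothreitol in the mix, followed by acidification without alkylation, can recover cysteine peptides. Laboratories report mixed outcomes, so first compare wells with and without it, searching cysteine as unmodified.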